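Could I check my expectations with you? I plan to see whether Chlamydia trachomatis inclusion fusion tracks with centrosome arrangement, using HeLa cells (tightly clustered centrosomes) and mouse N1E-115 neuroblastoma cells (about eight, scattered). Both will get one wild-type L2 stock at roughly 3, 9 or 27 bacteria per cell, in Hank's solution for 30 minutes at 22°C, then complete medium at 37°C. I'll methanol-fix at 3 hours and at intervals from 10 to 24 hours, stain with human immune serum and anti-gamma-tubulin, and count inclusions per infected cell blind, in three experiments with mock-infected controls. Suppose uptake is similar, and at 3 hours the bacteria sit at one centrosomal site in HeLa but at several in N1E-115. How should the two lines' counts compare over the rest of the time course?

Let's follow a bacterium in. During half an hour in Hank's solution at 22°C it mostly attaches, and on warming it enters. Within a few hours its inclusion rides dynein towards microtubule minus ends. In HeLa it arrives beside all its neighbours, whereas in N1E-115 it meets only those that reached the same centrosome. It then differentiates and waits, because fusion needs IncA, which appears at roughly 10 to 12 hours. Our time course therefore starts about when contact begins to matter.

Could our inclusion simply be unable to fuse in a mouse neuroblastoma cell? That would mimic a centrosome effect, but it would take a substantial failure of development or IncA delivery. The bacterium makes IncA itself, we use one wild-type stock, and L2 grows well in many unstimulated mouse lines. A modest lag is plausible, but a block is unlikely. Enlarging inclusions that merge at each site would argue against it, and we could stain for IncA if they instead stay pressed together unfused.

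Will it still be separated from the others when it becomes competent? Centrosomes move, and some hosts will divide, but erasing the difference would require most cells to gather their scattered centrosomes within hours. More likely, our inclusion fuses locally first and meets distant ones later, as they swell and drift together.

So we should expect more inclusions per infected cell in N1E-115, with a delayed decline. HeLa counts should fall quickly once fusion starts, approaching one by the middle to late part of the series at all three doses. N1E-115 counts should fall more slowly, with some cells probably still holding several inclusions at 24 hours. The gap should be clearest at 9 and 27 bacteria per cell, where more centrosomal sites are occupied, and smallest at 3.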